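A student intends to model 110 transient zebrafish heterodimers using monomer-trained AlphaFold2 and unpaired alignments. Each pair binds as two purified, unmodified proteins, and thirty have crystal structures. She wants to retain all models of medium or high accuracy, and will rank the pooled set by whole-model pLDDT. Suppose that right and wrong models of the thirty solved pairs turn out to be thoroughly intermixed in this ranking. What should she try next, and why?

A missing cofactor or third partner is a natural suspect, but the purified pairs bind unaided.

The weakness is that a predictor's internal rating is being used to detect one particular kind of error. A rating dominated by what all the outputs get right will discriminate poorly. Narrowing it to the relevant region helps, yet it may still confuse moderate success with failure.

Wrongly docked models usually have well-folded chains, so whole-model pLDDT flatters them. Interface pLDDT would be a large improvement, but it is barely better than pTM here, and is at its best with high-accuracy models. Stopping there, she could still lose medium-accuracy poses or retain wrong ones.

She should try interface energy, which can outperform all these confidence scores, probably because the chains in incorrect models are often barely touching. She should first relieve clashes using Rosetta FastRelax, with backbone and side chains constrained to the predicted coordinates and ramping switched off. She should then rank by cross-interface energy from InterfaceAnalyzer with REF15, most negative first, using about −16 Rosetta units as a starting threshold. Because laboratories have had mixed results, she should compare energy with interface pLDDT on the thirty solved pairs, bootstrapping by complex, and refit the threshold before applying it to the other eighty.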